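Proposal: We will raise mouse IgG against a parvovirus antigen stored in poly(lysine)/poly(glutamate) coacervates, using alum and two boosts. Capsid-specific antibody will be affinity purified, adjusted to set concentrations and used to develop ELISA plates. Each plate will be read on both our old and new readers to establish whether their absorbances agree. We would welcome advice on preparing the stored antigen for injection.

Review: Storage material will accompany this antigen into the syringe, and a carrier that lingers can obstruct the surfaces on which its cargo depends. Parvovirus recovered from these coacervates and given with alum can be expected to raise less IgG than free virus, possibly because the polypeptides cover epitopes or compete for alum.

That would mislead you if your conclusion rested on how strongly the mice responded. Yours rests on two instruments reading the same wells, at antibody concentrations that you set yourselves. A weaker response may leave less antibody to spare, but it cannot make the readers agree or disagree.

I recommend the ordinary preparation. Release the antigen with salt, dilute it to a concentration suitable for injection, add alum and immunize as proposed.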